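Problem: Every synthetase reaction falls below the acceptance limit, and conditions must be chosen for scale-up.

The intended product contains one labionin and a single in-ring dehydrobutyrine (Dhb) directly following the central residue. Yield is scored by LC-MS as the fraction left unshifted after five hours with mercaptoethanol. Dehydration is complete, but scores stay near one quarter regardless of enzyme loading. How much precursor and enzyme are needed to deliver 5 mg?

The position of that Dhb makes the yield score unreliable. Labionin formation can activate it toward thiols despite the crowding, so correct product may be roughly three-quarters labeled in five hours. Rescore before ordering material. Check that iodoacetamide adds no 57.02 Da and that fragmentation within the rings is suppressed. Then hydrolyze, derivatize and use LC-MS to distinguish labionin from lanthionine. Size the preparation from the recovery of verified product. Because activation is documented in just one scaffold, check whether your verified material also steadily gains one 78.01 Da adduct.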